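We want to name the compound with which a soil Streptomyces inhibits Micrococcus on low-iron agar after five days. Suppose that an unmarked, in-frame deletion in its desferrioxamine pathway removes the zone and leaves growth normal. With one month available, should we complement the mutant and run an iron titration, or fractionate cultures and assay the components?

Best answer: Polarity on downstream genes is the standard concern, but an unmarked, in-frame deletion makes it unlikely.

What catches my eye is the step from a missing piece of DNA to one particular agent. A piece can serve several purposes, and its best-known role gets credited with them all. Deleting a noncoding locus, for example, can also remove transcription terminators, and the resulting readthrough may make the locus look like a regulator of its neighbours.

If another antimicrobial depends on your siderophore pathway, complementation would bring back both compounds and iron would repress both. You would grow more confident in desferrioxamine without ever testing it.

Choose fractionation. In Pseudomonas putida, losing pyoverdine synthesis can abolish a separate inhibitor; whether your organism does likewise needs checking. Extract parent and mutant, both cells and supernatant, with ethyl acetate, and keep the aqueous phases. Run reversed-phase HPLC to 100% acetonitrile, hold there, and assay every fraction. Try a second low-iron medium to see whether siderophore appears without activity. Name desferrioxamine only if activity purifies with it and the pure compound reproduces the zone at the concentration your strain makes.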